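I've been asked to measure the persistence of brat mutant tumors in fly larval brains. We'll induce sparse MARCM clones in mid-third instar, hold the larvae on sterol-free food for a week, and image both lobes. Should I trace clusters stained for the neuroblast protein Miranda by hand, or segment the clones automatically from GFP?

The second option assumes that cells stay recognisable through a long hardship. But impaired cells can stop displaying the very signal used to find them. Receptor-binding probes can miss dysfunctional T cells in tumors, probably because their receptors are too few or bind too weakly. If my neuroblasts dim, I'll report surviving tumors as shrinking.

Late-induced prospero clones do this in larvae that can't pupariate: within about a week, many cells look quiescent and lose GFP while keeping Miranda. For brat it's only a suspicion, so I'll trace by Miranda and test it. At three and seven days, I'll count every cell in the surplus clusters, using controls of the same age and diet to exclude normal lineages, and only then score what fraction is green.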